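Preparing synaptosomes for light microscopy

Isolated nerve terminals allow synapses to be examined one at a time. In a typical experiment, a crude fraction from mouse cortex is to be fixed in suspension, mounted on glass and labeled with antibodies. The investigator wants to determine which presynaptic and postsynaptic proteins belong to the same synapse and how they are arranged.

Two processes can join unrelated synaptosomes. The first is formaldehyde fixation, which produces visible clumps even with 1% paraformaldehyde (PFA), 10 minutes at 4°C and a glycine quench. Ethylene glycol bis(succinimidyl succinate), abbreviated EGS, produces no visible increase and supports both immunostaining and super-resolution imaging. These observations are descriptive and concern crude material from frozen mouse cortex. EGS has yet to be validated for human, gradient-purified or never-frozen preparations.

To fix the sample, suspend the pellet in ice-cold PBS and pass it through a 27-gauge needle once. Incubate with 2–2.5 mM EGS in PBS for 10 minutes, and stop the reaction with 50 mM glycine, pH 7.0, for 30 minutes at 4°C.

Mounting exploits the particles' negative charge. Give glass a positive surface with 1% (v/v) 3-aminopropyltriethoxysilane for 20 minutes at 60°C, rinse and dry it, and apply the sample for one hour. Bench experience alone suggests that attachment withstands washing without centrifugation or surface crosslinking, so confirm this in matched fields.

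The second process is aggregation of unfixed material, which grows with pelleting and time and persists on dilution. Omit unnecessary spins and pauses. Sucrose/EDTA/Tris buffer reduces the problem without abolishing it, but must be absent during fixation because Tris reacts with EGS.

Controls must address both processes. Brightfield inspection of unfixed, PFA-fixed and EGS-fixed samples at one density identifies clumping due to fixation, and serial dilution identifies particles that merely landed together. Neither rules out aggregates already present. For those, combine separately dyed aliquots before processing, or label the largely exclusive markers VGLUT1 and VGAT, and count doubly labeled particles. The count is an underestimate because aggregates of like-labeled particles are missed.

When all three samples clump or doubly labeled particles occur, first try less pelleting and shorter delays, then repeat the controls. Retain PFA if neither fixative adds clumps or double labeling, and use EGS when PFA alone does.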